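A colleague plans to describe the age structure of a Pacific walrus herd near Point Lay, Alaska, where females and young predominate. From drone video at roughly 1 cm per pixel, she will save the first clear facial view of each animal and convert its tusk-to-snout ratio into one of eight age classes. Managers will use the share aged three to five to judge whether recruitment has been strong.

The weak step is stopping at the first clear view. Expect roughly one assignment in three to change on a frame that is at least as good. A large sample will not cancel the errors, because animals first scored between 4 and 15 years tend to be scored too young. Unseen tusk tilt is the likely cause.

She should look through many frames of each walrus and measure the one with the tusks most nearly perpendicular to the line of sight. Although slower, this will improve on an acceptable still about half the time.

She should also report 0–2, 3–5 and 6+ years, which answers the managers' question and brings disagreement between frames down to around 5%. Pooling alone leaves her key group vulnerable, however. Perhaps three in ten animals first placed at 3–5 move to 6+, though that fraction is imprecise. A small surplus there in single stills should not be read as strong recruitment.

I recommend approving the plan once it includes both the frame search and the three broad groups.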